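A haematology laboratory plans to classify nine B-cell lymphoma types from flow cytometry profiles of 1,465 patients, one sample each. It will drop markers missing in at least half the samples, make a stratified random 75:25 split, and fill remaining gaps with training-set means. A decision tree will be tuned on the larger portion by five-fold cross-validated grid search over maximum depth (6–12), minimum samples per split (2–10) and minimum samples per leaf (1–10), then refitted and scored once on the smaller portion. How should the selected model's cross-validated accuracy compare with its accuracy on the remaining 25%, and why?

Choosing the best of up to 630 settings makes the winning cross-validation score slightly optimistic, but these trees are closely related, which limits the gain from chance. Refitting on all 1,099 training patients, rather than about 879 per fold, pushes modestly the other way. Each patient appears once, the stratified portions come from the same population, and the marker filter and mean imputation use no labels, so leakage is negligible. With about 366 test patients, the standard error of accuracy is roughly two percentage points. The two accuracies should therefore agree within a few points, with cross-validation perhaps marginally higher on average, although either could come out ahead.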